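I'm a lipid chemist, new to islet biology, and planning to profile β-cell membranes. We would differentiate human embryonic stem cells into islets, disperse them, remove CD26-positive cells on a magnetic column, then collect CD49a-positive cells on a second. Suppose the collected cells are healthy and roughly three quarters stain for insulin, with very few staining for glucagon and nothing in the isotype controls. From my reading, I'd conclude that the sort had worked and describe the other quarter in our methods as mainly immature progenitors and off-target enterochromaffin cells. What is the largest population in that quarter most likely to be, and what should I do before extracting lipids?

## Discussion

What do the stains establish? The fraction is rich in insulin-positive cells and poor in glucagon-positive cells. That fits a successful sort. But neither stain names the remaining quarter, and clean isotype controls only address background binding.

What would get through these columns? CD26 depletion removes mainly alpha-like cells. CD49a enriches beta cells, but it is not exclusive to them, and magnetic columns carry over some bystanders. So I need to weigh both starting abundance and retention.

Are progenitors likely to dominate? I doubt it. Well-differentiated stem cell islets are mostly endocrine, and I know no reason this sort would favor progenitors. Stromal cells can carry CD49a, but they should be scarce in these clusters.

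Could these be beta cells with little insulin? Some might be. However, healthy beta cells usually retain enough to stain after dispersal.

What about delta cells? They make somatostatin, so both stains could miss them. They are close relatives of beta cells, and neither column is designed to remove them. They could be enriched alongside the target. Would that outweigh their small starting numbers? It could. Enterochromaffin cells and progenitors should mostly wash through, whereas a relative sharing CD49a would be concentrated with the beta cells. Shared CD49a is only a plausible explanation, but it makes delta cells my leading candidate for the largest group. On limited experimental evidence, they can make up over half of the insulin-negative cells after this sort.

Their lipids would then be credited to beta cells, and your methods would name the wrong contaminants. Results differ between labs, so check your own batches.

Before extracting, plate an aliquot sparsely, co-stain insulin and somatostatin with DAPI, and count several hundred cells. Somatostatin-only cells indicate delta carryover, while double-positive cells are polyhormonal. Many double-negative cells would reopen the enterochromaffin possibility.

If delta carryover is substantial, describe the sample as beta-enriched with the measured delta fraction, and compare that fraction across batches before attributing any lipid difference to beta cells.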